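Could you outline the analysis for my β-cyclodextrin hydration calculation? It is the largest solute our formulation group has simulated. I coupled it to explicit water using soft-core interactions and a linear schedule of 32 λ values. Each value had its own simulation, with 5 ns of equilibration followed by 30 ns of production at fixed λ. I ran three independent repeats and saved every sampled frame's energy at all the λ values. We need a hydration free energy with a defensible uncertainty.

Most people would start with the multistate Bennett acceptance ratio (MBAR) on the saved energies, and that is the right choice here.

A solute this large causes trouble when it is inserted within picoseconds. Water cannot leave in time, and its late expulsion dissipates work. Enveloping distribution sampling with negative s and a moving offset helps by opening the cavity earlier. Your λ values were held fixed, however, with nanoseconds for the solvent to settle. There is no moving schedule for water to trail, and no established benefit from that method for equilibrium hydration. Proceed as usual.

1. Confirm that all windows share the same temperature, pressure and interaction settings, and that the endpoints represent the fully decoupled and fully coupled solute.
2. Discard the equilibration periods. Inspect the remaining energy traces for drift, and trim further where necessary.
3. Estimate the correlation time in each window and subsample to obtain approximately independent frames.
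4. Convert the energies to reduced potentials and run MBAR on each repeat. Take the coupled free energy minus the decoupled one. If you also scaled intramolecular interactions, include the corresponding vacuum leg.
5. Inspect the overlap matrix. Add windows wherever neighboring states share very little probability.
6. Compare estimates from the first and second halves of production. Also compare ring conformations and hydroxyl orientations among repeats, and extend the runs if they disagree.
7. Average the three estimates and report their standard error alongside the MBAR uncertainties. Scatter well beyond those uncertainties points to incomplete sampling.
8. State your standard-state convention and any long-range dispersion correction, and note that the error bar excludes force-field error.

If these checks pass, the simulations you already have are sufficient.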